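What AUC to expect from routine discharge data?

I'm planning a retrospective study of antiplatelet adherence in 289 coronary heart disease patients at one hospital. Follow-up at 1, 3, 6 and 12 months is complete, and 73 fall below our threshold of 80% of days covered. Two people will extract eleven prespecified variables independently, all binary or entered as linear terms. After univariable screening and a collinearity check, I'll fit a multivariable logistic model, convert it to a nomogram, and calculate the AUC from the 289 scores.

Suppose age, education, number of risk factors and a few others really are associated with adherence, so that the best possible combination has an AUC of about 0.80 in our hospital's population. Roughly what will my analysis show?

Let's follow one patient. Her predictors are recorded at discharge, she collects or misses prescriptions over a year, and we classify her adherence. Follow-up is complete, so she cannot vanish when she stops treatment. She then helps to choose and fit our model before being scored by it, which means that her own outcome nudges her score in the right direction.

How much does that flatter us? To manufacture an AUC of 0.80, overfitting would have to contribute tenths. With 73 events, eleven prespecified variables and no searching for cut-points, we have about 6.6 events per candidate. Given real signal of this strength, optimism should be roughly 0.02 to 0.04. Screening may also drop a weak true predictor, but that usually costs little.

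We should therefore expect an apparent AUC of roughly 0.81, with a 95% confidence interval of about 0.75 to 0.87, and a nomogram retaining the stronger predictors. In new patients from the same hospital, it would probably achieve about 0.77 to 0.79. Our analysis should give a broadly correct, slightly generous picture, and bootstrapping the whole procedure, including screening, will estimate the correction.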